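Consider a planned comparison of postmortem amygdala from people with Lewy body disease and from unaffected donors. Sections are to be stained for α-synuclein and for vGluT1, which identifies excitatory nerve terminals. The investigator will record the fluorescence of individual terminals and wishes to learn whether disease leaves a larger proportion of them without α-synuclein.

A negative terminal is one whose signal falls below a cutoff with a particular antibody, and it can still contain protein. In the basolateral amygdala of mice one month after striatal fibril injection, roughly a quarter of vGluT1 terminals are positive with Syn1 and three quarters with Syn9027, although the two signals weaken about equally. Whether this carries over to human tissue is uncertain. If it does, a single stain could give a very misleading proportion.

Begin with a few donors per group and two antibodies that recognise well-separated sites on human α-synuclein. Process adjacent sections together, with negative controls. Identify terminals from vGluT1 alone, record their density, and measure intensity above background. Score positives using one cutoff per antibody across groups, and average within donors. Percent signal loss equals 100 × (1 − disease mean / control mean).

Finally, scale each terminal to its antibody's control mean and compare the stains at several equal cutoffs above background. Consistent agreement justifies continuing with one antibody. Where matching cutoffs removes a discrepancy, report intensity. Where the discrepancy survives, report intensity and positive fraction for both.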